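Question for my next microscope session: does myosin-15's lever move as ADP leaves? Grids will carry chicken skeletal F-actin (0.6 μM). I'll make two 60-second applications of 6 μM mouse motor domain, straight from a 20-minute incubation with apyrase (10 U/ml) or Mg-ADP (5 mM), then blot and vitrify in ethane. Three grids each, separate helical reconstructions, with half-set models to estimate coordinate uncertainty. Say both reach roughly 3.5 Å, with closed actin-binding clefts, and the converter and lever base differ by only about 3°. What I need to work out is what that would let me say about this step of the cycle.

Similar structures could arise if the ADP sample were mostly nucleotide-free. However, leaving half the heads empty at 5 mM would require a dissociation constant in the millimolar range, whereas actomyosins typically bind ADP at micromolar to a few hundred micromolar. Occupancy should be roughly 95% or better, and the second application minimizes dilution on the grid. Nucleotide density at 3.5 Å can confirm this. Closed clefts are expected in both strongly bound states.

The other limit is precision. A 3° rotation moves a point 20–30 Å from the pivot by about 1–1.5 Å. That can be measurable for a whole domain, but the converter will probably be less well resolved than the core. After alignment on actin, the angle should be treated as a real movement only if it exceeds the variation between half-set models.

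The result would support the conclusion that ADP release from unloaded, actin-bound myosin-15 involves little movement of the converter and lever base. Extrapolated to a rigid 10 nm lever, 3° gives roughly 0.5 nm, so most of the working stroke must precede this step. It would not establish the rate of ADP release or its response to load.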